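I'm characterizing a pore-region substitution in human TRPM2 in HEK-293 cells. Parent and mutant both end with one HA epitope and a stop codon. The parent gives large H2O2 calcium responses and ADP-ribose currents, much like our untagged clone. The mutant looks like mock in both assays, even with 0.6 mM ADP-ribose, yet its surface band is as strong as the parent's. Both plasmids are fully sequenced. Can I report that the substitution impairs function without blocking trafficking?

Yes, that is the reasonable reading. A tag can produce this pattern when human TRPM2 carries three HA repeats at its C-terminus, which suppresses activity while allowing surface delivery. Your constructs stop after one copy, and the identically tagged parent works well. You have no reason to reclone.

Finish the analysis in the usual way.

1. Divide each cell's peak current by its capacitance, and compare parent, mutant and mock at the same ADP-ribose and free calcium concentrations.
2. Summarize the peroxide-evoked calcium changes across independent transfections, treating each transfection as a replicate.
3. Quantify surface and total HA signals from unsaturated exposures. Confirm that a cytosolic marker is absent from the biotinylated fraction.
4. Present the functional and surface measurements together, with their variability.

You can then state that the mutant reaches the plasma membrane but has no detectable activity under your conditions. These assays cannot distinguish a channel that fails to open from one whose pore fails to conduct, so leave that mechanism open.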